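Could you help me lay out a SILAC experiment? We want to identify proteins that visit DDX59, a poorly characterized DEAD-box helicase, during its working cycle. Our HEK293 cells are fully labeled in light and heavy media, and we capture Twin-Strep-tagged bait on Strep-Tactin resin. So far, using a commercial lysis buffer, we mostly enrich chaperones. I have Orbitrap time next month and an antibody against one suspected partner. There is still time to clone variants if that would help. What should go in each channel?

Put full-length wild-type bait in one channel and a tag-only control in the other, then repeat that pair across buffers. These helicases let go during ATP turnover, which requires magnesium. Chelating it as the cells break may preserve complexes that assembled normally.

1. Prepare a base of 30 mM HEPES-KOH pH 7.3, 150 mM potassium acetate, 5 mM DTT, 0.1% NP-40 and protease inhibitors. Verify the resin's tolerance for reductant.
2. Make three versions. The first gets 1 mM EDTA, with no magnesium or ATP. The second gets 5 mM magnesium acetate. The third gets that magnesium plus ATP or nonhydrolyzable AMP-PNP.
3. Lyse small pellets directly in each version, capture for an hour at 4°C, and give three washes without changing the recipe.
4. Blot for your candidate, divide its signal by recovered bait, and judge enrichment over the matching control. Support for EDTA is limited to a little work in insect cells, so let this blot decide between the first two versions.
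5. Scale up the better nucleotide-free version and also the nucleotide version, even if your candidate dislikes it. Some partners bind only with nucleotide, whereas others are driven off.
6. Purify heavy and light samples separately and combine the eluates, because transient partners can exchange in mixed lysates. Swap labels between replicates.
7. Validate hits with reciprocal endogenous immunoprecipitations and binding to purified helicase. A longer list is not necessarily a more specific one.

Use the magnesium samples to assess ribosomes or other assemblies that require divalent metals.

I would not spend a channel on an untested motif II glutamate-to-glutamine variant. Although that change locks partners onto Vasa, it can make a different helicase recover less partner than wild type. Neither a dead ATPase nor tight RNA binding shows that proteins are trapped. Include a variant only after it beats wild type in step 4.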